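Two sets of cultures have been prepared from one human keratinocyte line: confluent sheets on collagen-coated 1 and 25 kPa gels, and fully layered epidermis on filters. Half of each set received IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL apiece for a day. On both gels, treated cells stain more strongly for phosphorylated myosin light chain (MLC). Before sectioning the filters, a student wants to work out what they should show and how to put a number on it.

Begin with where the fluorescence originates. On a gel, much of the phospho-MLC lies in stress fibers attached to matrix adhesions. Cytokines enlarge those adhesions, and signal rises. Changing stiffness preserves this arrangement, so agreement between gels says little about cells that never touch matrix.

In epidermis, phospho-Ser19 MLC is mostly cytoplasmic and brightest basally, while the Thr18/Ser19 form traces spinous and granular cell borders. That border pool appears to depend on junctions and differentiation. The cytokines undermine both, which suggests a loss of signal. The mechanism is unproven, but the working expectation is that both forms fall in tissue by 24 hours.

The procedure follows from this reasoning.

First, locate both forms in untreated sections, since the prediction depends on their distribution.

Second, because each model has its own baseline and background, define S = mean intensity − background and R = S(treated)/S(control) within each. Expect R above 1 on gels and below 1 in epidermis. Repeat by layer and look for fragmented borders. Obtain the magnitude from independent pilot cultures.

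Third, test the premises by staining E-cadherin, β-catenin and keratin 10. Add a 48-hour sample, when junctional protein loss is plain even if transcripts are steady.

Fourth, exclude failed treatment by confirming IL-8, CCL20 or IL-36γ induction and R above 1 in concurrent monolayers.

Fifth, calculate S(nucleus)/S(adjacent cytoplasm) for YAP. This rises, and junctions deteriorate, in both models. A change shared by opposite outcomes cannot reveal R.

Sixth, probe that separation with 20 μM KD025, a ROCK2 inhibitor that can preserve junctions and curb nuclear YAP while tissue diphosphorylated MLC changes little. Allow for off-target effects. Blebbistatin and Y-27632 are harder to interpret because they cause junction damage and YAP entry in monolayers themselves.

Finally, R describes staining and does not measure force. The reversal is documented mainly in one immortalized line, so verify it in this one.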